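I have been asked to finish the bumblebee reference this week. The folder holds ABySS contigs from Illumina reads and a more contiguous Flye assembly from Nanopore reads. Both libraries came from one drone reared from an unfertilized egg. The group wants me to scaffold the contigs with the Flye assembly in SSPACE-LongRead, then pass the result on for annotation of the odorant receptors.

What could the guide bring along besides order and orientation? When a guide holds both haplotypes of a diploid, as a Supernova megabubbles export does, scaffolding can install alleles as separate loci. Clean contigs can then end up with many or most BUSCOs falsely duplicated. With such material I would want one pseudo-haplotype from one animal, checked and purged if necessary.

But a drone from an unfertilized egg is haploid, and this one supplied both libraries. Neither assembler ever saw a second allele, so I have no haplotype to choose and no haplotigs to purge. Purging would only put real receptor paralogs at risk. The job can go ahead as requested.

I will polish the Flye assembly with the Illumina reads and give it to SSPACE-LongRead as the guide for the ABySS contigs. Afterward I will record length, N50 and Hymenoptera BUSCO scores as usual, and map the long reads back to look for unsupported joins. Then I will mask repeats and hand the scaffolds over for annotation.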